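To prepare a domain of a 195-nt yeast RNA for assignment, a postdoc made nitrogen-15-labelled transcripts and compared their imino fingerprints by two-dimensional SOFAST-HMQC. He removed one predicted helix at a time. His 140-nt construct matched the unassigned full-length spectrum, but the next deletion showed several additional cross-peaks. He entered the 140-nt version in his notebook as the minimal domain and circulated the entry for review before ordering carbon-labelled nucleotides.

The entry supports a native fold at 140 nt, but it does not establish a minimum. The additional cross-peaks may come from a leftover strand pairing in the wrong place, in which case a deeper cut could restore the fold. Helix-sized deletions can also jump over a usable boundary only one nucleotide wide. A nitrogen dimension improves resolution without changing either problem. I recommend the following before he orders.

1. Keep the full-length HMQC as the reference, and match its buffer, temperature and acquisition settings for every sample.

2. Delete 10, 20, 30 and 40 nt from both ends at once, continuing to the target domain regardless of predicted helices. Count any residues added for transcription.

3. List gained and lost cross-peaks. One clear gain makes a construct suspect. Losses are acceptable only from the flanks, and a peak provisionally belongs to the core if any shorter construct retains it at its reference position.

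4. Pair the existing primers in new combinations to vary the two ends independently by 10 nt. Above all, include constructs shorter than the failed one, and look for native peaks coming back.

5. Scan between neighbours that bracket a change, even when both fail, as when the longer gains peaks and the shorter loses them. Extend the shorter by one nucleotide per construct with its other end fixed, and afterwards try shortening that end.

6. Select the smallest construct with every core peak and nothing new. Overlay its imino NOESY on the parent's, test function if possible, and then guide assignment with models that fit the observed noncanonical pairs.

Experience of this behaviour is narrow and comes from magnesium-free conditions, so his own scan must show how sensitive these ends are. Even matching fingerprints will not prove identical tertiary structure.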